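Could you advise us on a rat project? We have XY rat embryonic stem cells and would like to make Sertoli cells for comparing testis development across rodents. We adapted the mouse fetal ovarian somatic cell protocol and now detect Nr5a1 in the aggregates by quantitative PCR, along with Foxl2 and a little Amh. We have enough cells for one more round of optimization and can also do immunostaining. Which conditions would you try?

Make WNT inhibition your priority. In mouse cultures, the ovarian recipe feminizes XY cells too, and one added inhibitor is enough to produce functional Sertoli-like cells. That evidence does not cover rats, so treat this as a pilot.

1. Preserve your early induction, including CHIR99021, which drives Nr5a1 expression. Use 10% KnockOut Serum Replacement if your cells tolerate it.
2. At the equivalent of mouse day 4, change to 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9. Run a vehicle control alongside it. Any titration should include 20 μM, since the minimum effective dose is unknown.
3. Do not spend your remaining cells on BMP blockade or high FGF9. BMP is pro-ovarian in embryos, yet mouse Sertoli-like cells form with BMP4 present, and even 100 ng/mL FGF9 cannot replace WNT inhibition.
4. Sample on day 8 and somewhat later, because rat timing may differ.
5. Look for increased Amh and Dhh with reduced Foxl2 and Fst. Stain for SOX9, AMH and PAX8, as SOX9 alone also counts supporting-like cells.

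Convincing markers would justify a separate test of function.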